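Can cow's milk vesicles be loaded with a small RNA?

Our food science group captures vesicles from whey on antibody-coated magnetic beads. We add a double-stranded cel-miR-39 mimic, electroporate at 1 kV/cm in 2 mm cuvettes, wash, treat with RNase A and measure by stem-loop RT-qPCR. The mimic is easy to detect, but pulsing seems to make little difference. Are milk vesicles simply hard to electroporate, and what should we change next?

Harsher washing or more RNase is the natural thing to try, but the first loses vesicles and the second gains little. Your likely problem is mimic clinging to the beads. Enough escapes digestion to dominate both tubes, even when electroporation works.

Occupy those surfaces before the mimic arrives. Resuspend your captured vesicles in half their final electroporation buffer volume, bring poly(A) carrier RNA to 25 µg/mL, and wait 5 minutes at room temperature. Without removing it, top up the buffer and add mimic to 10 ng/µL. Carrier is compatible with stem-loop TaqMan detection.

Blocking makes uptake visible without increasing it. To increase it, try short pulses at 600 V (3 kV/cm) alongside 200 V and no pulse, after testing your buffer for arcing. Move samples promptly into 5 mM EDTA for 45 minutes on ice before washing and digesting. Compare only samples blocked and stored alike.

This has not been established for milk. Look for a lower unpulsed signal with carrier, followed by rising enrichment with field. Also confirm that detergent makes the cargo nuclease-sensitive, since aggregates can imitate loading.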